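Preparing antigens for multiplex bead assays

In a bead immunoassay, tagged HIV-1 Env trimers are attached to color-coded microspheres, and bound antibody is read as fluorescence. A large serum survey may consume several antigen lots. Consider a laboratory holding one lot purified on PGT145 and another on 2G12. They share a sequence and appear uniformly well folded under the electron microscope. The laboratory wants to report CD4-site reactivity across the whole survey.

Matching shape does not make these lots interchangeable. An antibody column enriches particular glycoforms of the entire molecule, so binding can change far from its contact site. Apex purification with PGT145 may reduce CD4-site and V3-glycan signals, although the direction needs checking for each strain.

Purify portions of a single harvest both ways, with the same size-exclusion step. Load beads equally, verifying this through the tag, since no Env epitope can be presumed constant. Titrate monoclonals to each major epitope cluster and compare plateaus. Run the entire survey with the purification that preserves the epitopes of interest.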